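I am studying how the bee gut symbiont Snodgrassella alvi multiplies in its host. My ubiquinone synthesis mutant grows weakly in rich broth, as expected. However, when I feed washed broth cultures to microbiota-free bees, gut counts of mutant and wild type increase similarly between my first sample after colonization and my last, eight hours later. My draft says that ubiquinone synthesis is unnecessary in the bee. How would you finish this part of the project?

Repeat the colonization with quinone-limited bacteria before making that claim. Washing leaves membrane quinone behind, and an amount inadequate for broth might sustain several doublings in a bee. Preculture each strain in defined medium at two supplement levels, one plentiful and one titrated to restrict mutant yield while preserving viability. Feed all four inocula with and without quinone, calibrating that rescue dose separately. Sample for longer, counting doublings from the established population. A rescuable defect confined to the limited mutant points to carryover. For now, write only that broth-grown cells showed no defect over eight hours.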